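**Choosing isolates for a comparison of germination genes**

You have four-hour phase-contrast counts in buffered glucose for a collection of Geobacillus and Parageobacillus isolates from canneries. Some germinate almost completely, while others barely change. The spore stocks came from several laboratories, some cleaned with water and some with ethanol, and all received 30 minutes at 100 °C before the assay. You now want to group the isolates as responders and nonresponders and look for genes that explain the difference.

**Action:** Retest every ethanol-cleaned stock without the heating step before assigning any groups. Ethanol or heat alone activates these spores, whereas heat after ethanol can push even an excellent responder to 5% or below. Your gene search could therefore end up comparing suppliers' cleaning habits.

**Confirmation:** Regrow apparent nonresponders and stocks of unknown history, making three independent preparations at 55 °C for four days. Because the effect is documented in few strains, divide each into untreated, ethanol-only, heat-only and ethanol-then-heat samples. For ethanol, use 50% for one hour at 25 °C and wash four times in water. For heat, use 100 °C for 30 minutes, then ice.

Incubate at 55 °C with and without 100 mM glucose. Tally dark and grey spores among 100–150 at zero and four hours.

**Decision:** Label an isolate a nonresponder under these conditions only if both single treatments stay below about 5% and plating on rich agar shows viable spores. Build the gene comparison on those corrected labels.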